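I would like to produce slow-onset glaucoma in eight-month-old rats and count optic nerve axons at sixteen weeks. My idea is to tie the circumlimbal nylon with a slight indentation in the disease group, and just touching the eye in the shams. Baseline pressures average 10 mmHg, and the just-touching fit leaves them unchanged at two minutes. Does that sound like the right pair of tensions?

Your intended sham is already the fit for gradual hypertension. A flat, unconstricting loop seems to tighten over time, often bringing pressure to 20 mmHg or above in three to five weeks, even at this age. Both your groups could therefore lose axons.

Use the just-touching fit for the disease group, expecting only about half to respond. Make the shams so loose that gaps remain visible between thread and conjunctiva after the final throw, and retie any without gaps. Both fits admit forceps and read normally at two minutes, so neither check separates them.

Follow all rats weekly, awake and at the same time of day. Commit now to criteria suited to your baselines: at least 80% of sham readings below 20 mmHg, and at least 80% of disease readings from week five at 20 or higher. Inspect individual curves, report exclusions, and keep spare animals for both groups.

Response rates are uncertain and the required gap is undefined, so first follow photographed pilot shams for five weeks or more, then imitate the stable ones.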